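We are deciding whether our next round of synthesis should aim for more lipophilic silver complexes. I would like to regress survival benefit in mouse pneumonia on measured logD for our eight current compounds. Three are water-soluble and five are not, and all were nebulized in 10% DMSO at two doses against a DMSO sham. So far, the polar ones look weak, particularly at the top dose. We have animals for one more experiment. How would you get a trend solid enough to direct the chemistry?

Retest your three polar compounds in sterile water, at both doses, before fitting any trend. Their weakness may come from the formulation. DMSO appears to interact with dose, and it can leave a soluble silver complex with little or no benefit at a dose that protects well in water. Subtracting your sham removes only the effect of solvent without drug. Since those three compounds anchor one end of your regression, the slope could steer your chemists away from the best series.

Build the remaining experiment around that retest.

1. Take the five insoluble compounds up in DMSO and dilute with water to the lowest percentage at which all five top doses stay dissolved.
2. Infect a water sham and a DMSO sham along with the treated mice. About 1 mM phosphate buffer will supply ions if the nebulizer needs them for the blanks.
3. Run the polar three in that DMSO vehicle too, as bridging arms. Your earlier results cannot substitute, because vehicle would be confounded with experiment. Use both doses if you can, and the top dose if you cannot.
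4. Express each result as survival above its own vehicle's sham. For every bridged compound and dose, take the DMSO benefit minus the water benefit, with its confidence interval.
5. Check the shams against each other, then examine dose by vehicle in a survival model. Agreement between shams, or an underpowered null result, does not license pooling.

If the bridges exclude a meaningful interaction, fit all eight compounds together at each dose. Otherwise, examine trends only within a vehicle, and recognize that a slope in DMSO describes those formulations alone. Don't use the polar compounds' gap to correct the other five, as this effect is thinly documented and may vary by compound.

Before retiring any series whose survival declines with dose in DMSO, assay it on airway cells for toxicity and consider a DMSO-free form, such as nanoparticles.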